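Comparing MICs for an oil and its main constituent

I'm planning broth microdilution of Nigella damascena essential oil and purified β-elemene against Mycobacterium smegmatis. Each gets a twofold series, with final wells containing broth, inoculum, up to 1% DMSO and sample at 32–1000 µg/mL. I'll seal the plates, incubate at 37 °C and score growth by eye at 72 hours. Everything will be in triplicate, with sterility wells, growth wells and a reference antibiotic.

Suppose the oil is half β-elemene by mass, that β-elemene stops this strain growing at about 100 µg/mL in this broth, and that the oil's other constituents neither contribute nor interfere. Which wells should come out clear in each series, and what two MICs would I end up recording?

Let's draw the wells first: 1000, 500, 250, 125, 62.5 and about 32 µg/mL. With purified β-elemene, we cross the 100 µg/mL threshold between 62.5 and 125. The oil is half β-elemene, so we need 200 µg/mL, which falls between 125 and 250.

Now imagine we record the wrong MICs with perfect controls. What could they miss? The reference antibiotic tells us nothing about whether an oily, somewhat volatile terpene stayed in the broth. Both deciding wells hold 125 µg/mL of β-elemene, so losing more than about a fifth would move the endpoint up one dilution. However, sesquiterpenes evaporate relatively slowly, and we're sealing the plates. Our threshold also applies to this broth, so it already reflects the compound's limited solubility there. With well-mixed dilutions and each well sealed, we have little reason to expect a shift.

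Could DMSO create false activity instead? M. smegmatis generally tolerates 1%, and we'd need several times that to keep a well clear for 72 hours. Putting 1% in the growth wells would confirm this, but it shouldn't affect either endpoint.

So we expect β-elemene to give clear wells at 1000, 500, 250 and 125 µg/mL, with growth at 62.5 and 32. The oil should give clear wells at 1000, 500 and 250, with growth at 125 and below. We record MICs of 125 µg/mL for β-elemene and 250 µg/mL for the oil.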